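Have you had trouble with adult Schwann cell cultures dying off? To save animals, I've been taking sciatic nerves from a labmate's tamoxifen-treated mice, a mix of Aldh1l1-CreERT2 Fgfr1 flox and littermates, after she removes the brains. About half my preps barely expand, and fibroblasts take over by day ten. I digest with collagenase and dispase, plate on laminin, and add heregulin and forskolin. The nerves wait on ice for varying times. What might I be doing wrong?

First, match your preps to your labmate's genotypes and dissection times. Losing about half in a mix of knockouts and littermates is suspicious.

1. You may be culturing Fgfr1-deficient Schwann cells, and FGF signaling supports their proliferation. This driver can reach Schwann cells in tongue nerves, though its activity in sciatic nerve is less certain. If failures track with Cre, run a recombined-allele PCR on fresh nerve, since deleted cells may vanish in culture, and use Cre-negative donors.
2. The wait may be reducing viability. If failures track with delay, collect into cold L-15 and start within an hour. Processing one nerve immediately and holding its partner tests this directly.
3. Freshly dissociated adult nerve often yields poorly. If both genotypes struggle, strip the epineurium, tease the fascicles, and predegenerate them in medium for 7 to 10 days before digestion. Plate densely on poly-L-lysine plus laminin, with about 10 nM heregulin and 2 µM forskolin.
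4. High serum favors fibroblasts. Drop to about 2% after attachment, and enrich by cold jet or Thy1.2 depletion if needed.

Keep each mouse's cells separate and stain for Sox10 around day two to distinguish poor starting yield from poor expansion. If Cre-positive preps are the failures, tell your labmate, because her knockout may extend beyond astrocytes.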